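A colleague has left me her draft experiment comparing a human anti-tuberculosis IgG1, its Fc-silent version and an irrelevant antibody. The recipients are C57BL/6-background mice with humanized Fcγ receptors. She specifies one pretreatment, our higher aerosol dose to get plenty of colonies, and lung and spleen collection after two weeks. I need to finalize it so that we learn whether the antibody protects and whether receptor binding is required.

Both questions depend on a clear gap between the intact antibody and the irrelevant one, so the control lungs are my first concern. This strain can run below wild type at two weeks on its own, only reaching comparable counts around four. Her higher inoculum is no guarantee, since the shortfall can occur at high doses too. If the groups bunch together, I might wrongly conclude that Fc binding is irrelevant.

I am changing collection to three weeks. Every arm will get 50 μg intraperitoneally on day −1, followed by the same amount on day 10 to cover the extension. That still leaves a week or more before I would expect appreciable anti-human antibodies, though I will compare starting and final titers.

The Fc-silent version may protect partly, so I will power for that smaller contrast, putting this strain's log10 SD into n ≈ 16 × (SD/difference)². Lungs will decide the answer, and any spleens without colonies will enter a Tobit model as left-censored.

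Three weeks is a reasonable choice without being a proven best. When the plates come back, I will first check that the controls left room for the reductions I planned to detect.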